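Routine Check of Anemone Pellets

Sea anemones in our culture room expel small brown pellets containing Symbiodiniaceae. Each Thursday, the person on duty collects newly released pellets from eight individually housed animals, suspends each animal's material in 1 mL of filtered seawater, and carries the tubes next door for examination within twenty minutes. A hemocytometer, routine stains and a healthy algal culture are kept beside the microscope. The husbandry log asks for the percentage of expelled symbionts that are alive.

Use an ordinary dye exclusion count. Extra thought is needed when symbionts arrive in 10% formalin, because people tend to abandon dyes and score intactness, although trypan blue reportedly still distinguishes cells that were alive at fixation. That use has limited support and needs fixed controls. These pellets arrive in plain seawater within minutes, so the question does not arise, and the stain can be read in the normal way.

1. Homogenize each suspension for about five seconds. Cells buried in clumps are hard to count and may be shielded from the dye.
2. If debris obscures the cells, pass the suspension through 120 µm and then 20 µm nylon mesh. Keep the liquid, because single symbionts pass through both.
3. Prepare a healthy and a heat-killed portion of the culture. These show whether the stain is working and whether handling damages cells. Leave both unfixed so that they match the samples.
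4. Mix 30 µL of suspension with 20 µL of 0.4% trypan blue to reach 0.16%, and leave it for five minutes. Stagger the tubes, since prolonged exposure can color living cells too.
5. Count eight chamber loads under brightfield with the 20× objective to reduce sampling error. Accept round cells about 6–12 µm wide with visible organelles and a clear pyrenoid or accumulation body. Check at higher power so that host debris is left out.
6. Record golden-brown cells as living and blue cells as dead, because damaged membranes let the dye in. Enter 100 × brown/(brown + blue) in the log.
7. Report one value per anemone, since repeated loads describe the same animal. If no symbionts appear, record a count of zero and leave the percentage undefined.
8. If anyone needs to know whether the cells can divide, culture some unstained suspension. A sound membrane alone does not establish growth.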